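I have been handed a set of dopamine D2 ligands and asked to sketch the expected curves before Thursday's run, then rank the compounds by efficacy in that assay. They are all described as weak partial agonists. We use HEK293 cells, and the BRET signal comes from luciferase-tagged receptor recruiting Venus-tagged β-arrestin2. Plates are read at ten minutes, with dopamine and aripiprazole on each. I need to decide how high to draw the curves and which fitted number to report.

Would weak agonists reach dopamine's maximum here? That can happen in GαoA BRET, where spare receptors let slight activation saturate the sensor. But my signal comes from arrestin binding directly to the receptor, with little amplification. I will therefore draw low plateaus as usual, fit sigmoids with free maxima, and rank arrestin efficacy by each maximum as a percentage of dopamine's. Flat curves go down as undetectable. Results vary between labs, so I will confirm that the aripiprazole already on my plates levels off well below dopamine.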